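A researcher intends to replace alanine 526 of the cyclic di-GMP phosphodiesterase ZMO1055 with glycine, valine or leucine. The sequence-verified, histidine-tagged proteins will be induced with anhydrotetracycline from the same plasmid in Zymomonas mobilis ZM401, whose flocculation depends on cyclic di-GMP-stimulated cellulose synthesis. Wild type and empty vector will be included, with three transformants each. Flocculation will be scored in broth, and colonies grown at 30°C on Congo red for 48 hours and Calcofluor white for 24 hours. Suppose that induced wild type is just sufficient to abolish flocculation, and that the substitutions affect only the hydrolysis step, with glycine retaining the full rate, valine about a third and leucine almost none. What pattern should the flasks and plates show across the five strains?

I start from the fact that faster hydrolysis lowers cyclic di-GMP, and with it cellulose, flocculation and dye binding. Could differences in protein abundance scramble that order? Valine would need roughly threefold more protein to match wild type, but the plasmid, inducer and tag are shared, and the substitutions are taken to affect only hydrolysis, so I can set that aside.

I also wonder about the additives. Anhydrotetracycline is light-sensitive and weakly fluorescent, but inducing amounts should contribute little beside Calcofluor, and dark incubation preserves it. Congo red and Calcofluor can disturb cellulose assembly as well as stain it, but they act on all five strains and are absent from the flasks. Neither effect should reorder the strains.

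With inducer in both broth and agar, I expect wild type and glycine to give dispersed, turbid cultures, pale colonies on Congo red and weak Calcofluor fluorescence. Empty vector and leucine should flocculate strongly and give red, brightly fluorescent colonies. Since wild type only just abolishes flocculation, a third of its rate will fall short, so valine should still flocculate, probably less completely, with intermediate staining that may lie closer to the empty vector.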